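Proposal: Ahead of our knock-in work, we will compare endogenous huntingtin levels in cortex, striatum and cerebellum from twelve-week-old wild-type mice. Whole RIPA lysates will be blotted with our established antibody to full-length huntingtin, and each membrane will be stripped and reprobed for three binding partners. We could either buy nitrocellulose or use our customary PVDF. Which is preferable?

Review: Membrane choice can matter for a protein at native abundance, because a surface may retain one form and let another go. With expanded exon 1 huntingtin, PVDF can lose the fragment while longer forms remain visible. That favours nitrocellulose, probed with mEM48, for the mutant fragment, although results vary by laboratory and you should check when you reach the knock-ins.

That problem requires a short mutant species, and wild-type mice have no expanded allele from which to make one. Your target is the normal, intact protein, which is routinely blotted on either membrane. PVDF is tougher and stands up better to repeated stripping, so keep it, along with your established antibody.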